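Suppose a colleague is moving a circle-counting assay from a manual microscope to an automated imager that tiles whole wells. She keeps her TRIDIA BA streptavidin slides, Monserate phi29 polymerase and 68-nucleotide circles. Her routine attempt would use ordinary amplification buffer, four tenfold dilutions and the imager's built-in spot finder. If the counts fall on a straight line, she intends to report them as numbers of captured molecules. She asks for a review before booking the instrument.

Add 15% PEG 4000 to the amplification, and check the counts against an independent measure of capture. Changing the imager leaves the surface chemistry as it was. On these slides, ordinary buffer can give faint, spread-out products with several bright points each. An automatic spot finder can pass over one product and score the next repeatedly. PEG gives more spots, which are brighter and rounder, and with her materials it can bring the count to about one per captured circle. Compaction oligonucleotides are a poor substitute, because their smaller products can be far fewer in number.

Her acceptance test also needs changing. If the same fraction is missed at every dilution, the line will still be straight.

The revised run should go as follows.

1. Hybridize the circles to biotinylated primers, and prepare dilutions between roughly 1 fM and 10 pM. Neighbouring spots start to merge at the high end.
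2. Apply each in 40 µl of 5 mM Tris (pH 7.5), 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl for two hours at 37 °C. Expect about half to bind. Drying the sample down would save time but recover far less.
3. Collect the unbound material. Quantify it and the input by digital PCR across the ligation junction, and take the difference as the number captured.
4. Incubate for two more hours at 37 °C in 40 µl of phi29 buffer with 15% PEG 4000, 0.25 mM dNTPs and 8 units of enzyme. Include a well without PEG and another without circles.
5. Stain, tile and analyse all wells at the same settings. Look through the raw tiles to confirm that each mark corresponds to a single round product.
6. Compare whole-well totals with captured circles at each dilution. Any claim about molecules present before ligation needs its own calibration.

She should book the instrument for this revised run, and accept the assay when spots match captured circles across the series.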